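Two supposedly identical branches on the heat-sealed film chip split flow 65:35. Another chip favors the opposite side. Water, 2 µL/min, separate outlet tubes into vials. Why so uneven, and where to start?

Start with the outlets. At 2 µL/min, the pressure drop along the branches can be so small that a hanging droplet or a few millimeters of height difference sets the split. Submerge equal-length tubes in prefilled vials at the same liquid level, and measure flow by weighing.

If the imbalance persists, swap the tubes at the chip.

- If it follows a tube, replace that tube and its fitting.
- If it changes after repriming, suspect bubbles. Flush with ethanol, if the film tolerates it, then degassed water.
- If it stays with a branch, sealing probably narrowed it, as 20% less depth roughly doubles resistance. Use less heat or pressure.

As a fallback, add matched narrow outlet capillaries with about ten times the branch resistance.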